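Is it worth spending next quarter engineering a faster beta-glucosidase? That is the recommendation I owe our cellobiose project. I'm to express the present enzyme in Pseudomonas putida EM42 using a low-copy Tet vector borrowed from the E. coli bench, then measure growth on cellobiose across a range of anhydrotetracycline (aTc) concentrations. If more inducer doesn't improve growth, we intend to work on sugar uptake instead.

A flat growth curve would argue against enzyme limitation only if the amount of enzyme really changed. I can't take that from the vector's record in E. coli. One TetR/PtetA cassette regulated there gives nearly the same high expression with or without aTc in an EM42 derivative, low copy notwithstanding. Reports from different groups are mixed, and other Tet designs do respond in P. putida. Mine could go either way.

I'll clone GFP into this exact vector and grow three independent transformants per host, EM42 and E. coli, with zero or 0.5 µM aTc for 2 h. After subtracting each host's empty-vector fluorescence per OD, I'll take the induced-to-uninduced ratio. E. coli will tell me whether the reagents work.

If EM42 goes from near background to bright, I'll run the series and confirm enzyme activity at each dose. If it is bright throughout, I don't need timing here, so I'll try constitutive promoters of different strengths. Either way, I'll base next quarter's recommendation on growth plotted against measured enzyme activity.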